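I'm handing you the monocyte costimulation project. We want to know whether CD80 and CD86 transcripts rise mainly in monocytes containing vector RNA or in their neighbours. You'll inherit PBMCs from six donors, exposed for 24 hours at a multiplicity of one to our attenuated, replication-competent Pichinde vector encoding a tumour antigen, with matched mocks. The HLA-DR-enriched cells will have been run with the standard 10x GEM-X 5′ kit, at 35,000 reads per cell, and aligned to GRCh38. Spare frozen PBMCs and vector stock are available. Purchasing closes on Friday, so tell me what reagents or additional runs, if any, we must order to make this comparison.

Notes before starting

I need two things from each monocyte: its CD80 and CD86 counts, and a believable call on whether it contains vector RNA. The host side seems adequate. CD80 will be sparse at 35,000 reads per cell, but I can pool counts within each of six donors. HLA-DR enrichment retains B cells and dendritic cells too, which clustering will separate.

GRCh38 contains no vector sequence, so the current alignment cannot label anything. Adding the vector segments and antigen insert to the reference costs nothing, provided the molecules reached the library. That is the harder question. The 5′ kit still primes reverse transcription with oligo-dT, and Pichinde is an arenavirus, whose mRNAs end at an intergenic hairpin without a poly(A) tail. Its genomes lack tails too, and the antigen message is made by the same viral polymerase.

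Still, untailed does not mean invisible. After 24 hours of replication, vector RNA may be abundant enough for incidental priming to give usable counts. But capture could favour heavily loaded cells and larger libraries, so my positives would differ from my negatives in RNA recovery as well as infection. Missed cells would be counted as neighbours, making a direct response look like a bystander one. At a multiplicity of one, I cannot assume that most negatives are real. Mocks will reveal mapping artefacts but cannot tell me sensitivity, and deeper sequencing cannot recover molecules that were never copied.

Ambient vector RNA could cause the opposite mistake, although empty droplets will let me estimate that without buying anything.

The purchase therefore turns on how much untailed RNA the standard kit actually captures, and the chemistry cannot give me that figure. It had to be measured experimentally. Unmodified oligo-dT 5′ libraries tend to detect Pichinde RNA readily, in roughly a third of monocytes a day after exposure at this dose. The evidence is limited and the priming mechanism unsettled, but our replicating vector, kit and timing fit those conditions. Buying primers now would risk paying to repeat data we already have.

We need no reagents or additional runs by Friday. I will add NP, GP, L, Z and the antigen sequence to GRCh38 and realign every sample, checking that mocks are negative and that signal in monocytes stands clear of lymphocytes and empty droplets. Then I will compare CD80 and CD86 among positive, exposed negative and mock monocytes within each donor, at comparable library sizes, since the negatives may include missed infections. Custom primers are a fallback only if signal stays poor despite independent evidence of infection.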